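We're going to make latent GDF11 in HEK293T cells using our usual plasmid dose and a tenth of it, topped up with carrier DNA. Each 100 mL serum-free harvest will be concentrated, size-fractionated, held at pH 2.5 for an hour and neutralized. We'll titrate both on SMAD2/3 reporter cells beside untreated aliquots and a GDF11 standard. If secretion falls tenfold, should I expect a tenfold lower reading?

Your readout adds together everything that can drive it, and you are reducing only one input. As a target gets scarcer, other contributions make up more of the total. People who measure bacterial magnetic particles by total iron can even find that a poorer extraction scores higher, probably because unbroken cells come along with additional iron.

What comes along in your fractions is host protein. After acid, these fractions can stimulate the reporter with no expressed ligand at all. Latent TGFβ is a plausible source, though a pH artifact is possible. So the drop may be less than tenfold, making the low plasmid dose look better than it is. I can't predict by how much, and quiet untreated aliquots, smooth titrations and a good standard curve won't tell you.

Split each non-saturating dilution and give half 100 nM GASP1, having checked that this selective antagonist silences comparable mature GDF11. Read both halves off the curve before subtracting, then multiply by the dilution factor. Compare your harvests on that blocked activity alone. Take 100 mL of empty-vector medium through the same concentration, fractions and acid; it should resemble the unblocked residue. Also confirm the ranking without acid, on reporter cells expressing the ligand's activating protease, TLL2.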